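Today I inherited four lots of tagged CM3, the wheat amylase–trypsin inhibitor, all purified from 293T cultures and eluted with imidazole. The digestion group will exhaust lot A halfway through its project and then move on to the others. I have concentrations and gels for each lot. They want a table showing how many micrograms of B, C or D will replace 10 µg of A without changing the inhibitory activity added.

That table needs potency ratios, so I first need an enzyme that this material inhibits. The name is a poor guide, because CM3 from human cells can leave both amylase and trypsin untouched. Flat curves would give me no conversion factors. My best lead is α-glucosidase, though support for it is slim enough that I must verify it here.

I'll exchange all the lots into 100 mM phosphate, pH 6.8, since leftover imidazole could pass for potency. Then I'll incubate serial dilutions with yeast α-glucosidase for 10 minutes at 37 °C, add p-nitrophenyl-α-D-glucopyranoside at or below its Km, and read rates at 405 nm. After subtracting no-enzyme slopes, I'll find each IC50, the concentration that halves the buffer-control rate.

I'll trust those values only if fresh CM3 gives a graded response, acarbose works and mock-purified material is inactive. If fresh CM3 fails, another α-glucosidase source comes next.

Each table entry is then 10 µg × IC50(new lot) / IC50(A). I'll label these as α-glucosidase equivalents, since they say nothing about IgE binding or innate immune activity.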